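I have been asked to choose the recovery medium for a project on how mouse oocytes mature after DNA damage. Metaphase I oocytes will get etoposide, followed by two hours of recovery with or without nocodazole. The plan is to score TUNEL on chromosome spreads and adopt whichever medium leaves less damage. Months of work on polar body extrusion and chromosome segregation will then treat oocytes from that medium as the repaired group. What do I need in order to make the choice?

Above all, I need to reserve oocytes from every group for an alkaline comet assay and choose the medium on that result. In these oocytes, TUNEL falls further during recovery with nocodazole than without it, while substantial damage remains. Choosing by TUNEL would send damaged cells into the project labelled as repaired, and we might later blame their segregation errors on something other than broken DNA.

A nocodazole-only control won't protect me, since undamaged chromosomes stay normal in the drug. Nor will a sample taken straight after etoposide, because TUNEL still rises then. The misleading drop develops during recovery, possibly because the bivalents become disorganised and the labelling enzyme cannot reach the breaks.

So each replicate needs six groups: undamaged, freshly damaged and recovered oocytes, each with and without nocodazole. I'll set aside the comet oocytes before making any spreads, run all six groups together, and measure the percentage of DNA in the tail. Within each replicate and each medium, I'll calculate:

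Fraction remaining = (recovered − undamaged)/(freshly damaged − undamaged).

A value near one means that little has been cleared, and a value near zero means a return to baseline. I'll compare the media on these fractions across replicates.

The alkaline assay also picks up single-strand breaks and alkali-labile sites. We will want to relate segregation errors to double-strand breaks, so I'll budget oocytes for a neutral comet too.

The spreads can still confirm that etoposide caused damage. I'll report their low recovery values in nocodazole as probable under-detection, and leave them unadjusted, because comet readings cannot correct them.

Nocodazole becomes our recovery medium only if its comets show less damage remaining. Otherwise I'll use the drug-free medium and describe those oocytes by the fraction of damage they still carry.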